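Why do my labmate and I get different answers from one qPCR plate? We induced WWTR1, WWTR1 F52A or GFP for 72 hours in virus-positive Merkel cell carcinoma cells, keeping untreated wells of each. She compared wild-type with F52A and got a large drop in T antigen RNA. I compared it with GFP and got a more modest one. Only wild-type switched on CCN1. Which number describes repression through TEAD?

Yours is the better estimate. The disagreement means that T antigen RNA is higher in your F52A wells than in your GFP wells. This mutant can increase T antigen expression, and your labmate's calculation credits any such increase to repression by wild-type. Flat CCN1 shows only that F52A fails to activate a TEAD target.

Bring in the untreated wells to remove starting differences between lines. Work out log2(treated/untreated) for all three, then subtract GFP's value from wild-type's to get W and from F52A's to get M. Give each its own two-sided test. Her comparison corresponds to W − M, which overshoots whenever M is positive.

A negative W with M at or above zero supports a requirement for TEAD, though it does not prove direct repression. A positive M deserves reporting as an activity of the mutant. Its cause is unknown, and for F52A the evidence comes from a single cell line, so see whether large T protein follows the RNA on replicate blots around day 6.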